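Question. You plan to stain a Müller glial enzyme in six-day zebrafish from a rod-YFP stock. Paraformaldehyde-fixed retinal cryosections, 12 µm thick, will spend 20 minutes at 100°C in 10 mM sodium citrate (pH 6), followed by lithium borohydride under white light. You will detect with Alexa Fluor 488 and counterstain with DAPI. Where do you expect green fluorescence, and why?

Model answer. The tissue enters the protocol with a signal of its own, and only processing stands between that signal and the detector. Small, plentiful features often get through. For example, antibodies against a sugar-bearing lipid can light up protein blots expected to be blank, probably because similar sugars on proteins withstand the blotting.

Here YFP is the plentiful feature, and it shares the antibody's channel. I expect green glia and quite possibly green rods, wrongly suggesting that rods make the enzyme too.

Although hot citrate can quench GFP, rod YFP can resist both it and borohydride, so the rod signal may be entirely reporter. Not every laboratory finds this. I would check unstained sections before and after both steps at the staining exposure, using a treated non-transgenic sibling to define background. Unless quenching is complete, I would assess rods only in far-red or in non-transgenic siblings, and require the staining to depend on the primary.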